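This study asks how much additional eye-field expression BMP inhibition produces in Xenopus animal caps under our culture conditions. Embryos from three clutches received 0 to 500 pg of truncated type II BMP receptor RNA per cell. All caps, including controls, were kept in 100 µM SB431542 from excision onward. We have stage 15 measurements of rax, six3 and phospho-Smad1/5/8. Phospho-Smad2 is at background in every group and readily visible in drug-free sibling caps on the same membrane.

The conventional analysis follows marker expression up to a plateau and credits the rise to BMP inhibition, which can mislead because the truncated receptor also suppresses Activin/Nodal–Smad2, even at doses that block BMP incompletely. Combined loss promotes retinal fate. Where Smad2 activity can fall with dose, that fall must set the dose ceiling, and a selective dose may not exist.

Here, Smad2 activity is already at background in every group, including the zero-RNA control. It does not distinguish the groups, so we will use the conventional analysis.

We will normalize each transcript to reference genes, subtract the same clutch's zero-RNA value on a log scale, and plot the difference against dose and remaining phospho-Smad1/5/8. Clutches will be the replicates. We will select the lowest dose on any plateau and report the effect of BMP inhibition in SB431542-treated caps.

Because findings vary among laboratories, we will check that the trend holds in each clutch. Use in other systems would require comparing cultures with and without SB431542, since continuous dual blockade can lower eye-field transcripts in adherent human embryonic stem cells.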